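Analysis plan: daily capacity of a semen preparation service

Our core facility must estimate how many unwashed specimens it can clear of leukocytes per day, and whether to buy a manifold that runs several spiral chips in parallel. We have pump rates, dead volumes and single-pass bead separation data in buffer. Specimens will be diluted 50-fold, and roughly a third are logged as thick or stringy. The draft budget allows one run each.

Capacity will be calculated from the passes needed to reach purity in actual semen. Buffer data would overstate it, since a thick specimen can initially deliver most leukocyte-sized beads to the sperm outlet with no drop in sperm yield. One or two passes are spent conditioning the liquid, probably by dispersing and discarding gel, before useful separation starts.

We will provisionally budget four passes, keeping only the outer stream each time. For starting volume V and total flow Q, pumping time is approximately (V + V/2 + V/4 + V/8)/Q, nearly twice the draft allowance. Daily capacity is available time divided by pumping plus handling time.

The remaining volume, about V/16, must exceed the dead volume. We will reject the manifold if it breaks this condition for typical specimens, because the passes it would eliminate are the ones that purify.

Four passes may not suit our channel, as the supporting evidence is narrow. Before purchasing, we will measure 10-µm bead retention pass by pass in thin and thick specimens, multiply those fractions, confirm inward refocusing by imaging and verify removal of real leukocytes.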